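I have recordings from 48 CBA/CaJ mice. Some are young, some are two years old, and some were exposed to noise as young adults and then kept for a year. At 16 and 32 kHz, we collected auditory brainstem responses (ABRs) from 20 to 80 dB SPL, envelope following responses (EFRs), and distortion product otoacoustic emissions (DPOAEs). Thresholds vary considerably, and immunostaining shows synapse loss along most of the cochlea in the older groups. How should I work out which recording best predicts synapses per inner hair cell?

Most people would start with ABR wave 1 at 80 dB SPL, hoping a loud tone will sidestep outer hair cell damage. For widespread loss like yours, start at 60 dB SPL, even though thresholds vary. Expect an error of around two synapses per cell, roughly half a synapse less than at 80 and about as good as the best EFR. Entering only the loudest ABR could hand the EFR an undeserved win.

1. Check that wave 1 is measurable at 60 in your poorest ears.
2. Fit synapses = b0 + b1 × amplitude, pairing recordings and counts by frequency. Make separate fits for 60, 70, and 80. Growth slopes are unlikely to help.
3. Fit the EFR with an added b2 × DPOAE threshold term, which is optional for wave 1.
4. Compare root-mean-square errors by repeated ten-fold cross-validation, keeping each mouse in one fold and choosing the level within training data. Require improvement over intercept-only and DPOAE-only models.

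Support for 60 comes from one strain, so let that comparison confirm your choice.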